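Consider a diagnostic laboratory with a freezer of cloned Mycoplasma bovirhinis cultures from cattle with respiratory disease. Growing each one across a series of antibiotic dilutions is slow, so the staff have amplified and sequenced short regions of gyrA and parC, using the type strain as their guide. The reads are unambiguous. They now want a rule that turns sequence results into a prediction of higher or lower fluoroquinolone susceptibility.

A quick reading would place some poorly susceptible isolates in the susceptible group. The right rule follows from how the reads are made.

1. Fluoroquinolones act on gyrase and topoisomerase IV, and low susceptibility typically involves changes in both. GyrA changes can be nearly universal in this species, so ParC supplies most of the discrimination.

2. An isolate may encode ParC, a homolog called ParC′, or both. Carrying both is usual in Japan.

3. The proteins differ at about a quarter of their positions, so type-strain primers can amplify parC while passing over parC′.

4. A substitution confined to ParC′ therefore leaves a flawless wild-type read. Expect this to hide around half of the mutants where parC′ is common.

5. It follows that gyrA, parC and parC′ each need a reaction. Use field genomes to put primer 3′ ends on flanking differences between the homologs.

The rule, in E. coli numbering, becomes:

Low susceptibility = GyrA Ser83 change AND (ParC Ser80 change OR ParC′ Ser80 change).

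Call higher susceptibility only if all homologs present are wild type. Measure inhibitory concentrations for other patterns and for a validation subset, since the rule rests on association.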